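A clean paralysis curve from cultured heartworm larvae is easily misread as the parasite's true drug sensitivity. Larvae from animals can need far higher doses, probably because cultured ones are stunted and frail. Potency measured in artificial surroundings can thus overpromise.

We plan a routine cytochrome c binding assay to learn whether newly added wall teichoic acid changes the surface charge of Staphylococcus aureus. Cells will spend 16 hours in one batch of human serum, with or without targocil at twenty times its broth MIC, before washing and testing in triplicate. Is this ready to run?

The dose rests on a laboratory medium, where organisms are often more easily inhibited. Broth-grown bacteria stand in for the cultured larvae, so expect a weaker effect in serum, which could hide the polymer's contribution to charge.

Revise the plan, but do not simply raise the dose as for larvae. Non-dividing cells in serum retain excess D-alanylated polymer even with 128 µg/ml targocil, which targets export. First-step (TarO) inhibitors prevent the excess, for unknown reasons.

1. Add separate cultures containing tarocin A1 (64 µg/ml) and tunicamycin (128 µg/ml) throughout.
2. Include broth and serum-only controls, and check viable counts.
3. Measure polymer and D-alanine from equal cell numbers.
4. Interpret charge only where both remain at broth levels.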